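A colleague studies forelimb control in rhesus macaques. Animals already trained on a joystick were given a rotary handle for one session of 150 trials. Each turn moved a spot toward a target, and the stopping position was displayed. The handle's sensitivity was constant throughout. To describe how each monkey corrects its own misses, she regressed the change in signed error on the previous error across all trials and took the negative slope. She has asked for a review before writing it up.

Errors in a session like this come from two sources. At first, the monkey does not know how far a turn moves the spot, so it tends to miss by a lot, repeatedly in the same direction. Once it has learned the handle, the remaining misses mainly reflect its own variability. Only that later behavior addresses her question.

Her regression combines both periods. The large early errors have the most leverage and resemble their neighbors, which lowers the rate. Two monkeys that correct identically could receive different scores simply because one made a worse first guess. I recommend repeating the analysis for each animal in this way.

1. Fit an intercept-only robust regression with bisquare weights to the signed errors from trials 141 to 150.
2. Note the width of the intercept's 95% confidence interval, which is 2·t(0.975, n−1) times its standard error for n trials.
3. Bring in the preceding trial and refit, continuing until trial 1 is included.
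4. Keep the window whose interval is tightest. Extra stable trials generally improve precision until the window reaches the learning period.
5. Inside that window, robustly estimate e[t+1] − e[t] = b0 + b1·e[t].
6. State −b1, its confidence interval and the trial range.

She should then plot each series with the window highlighted and confirm that it is level and close to zero. The procedure selects something even if a monkey never mastered the handle, so very short windows deserve suspicion. Its support comes largely from simulations, and she can test it on her animals by moving the start somewhat later and looking for a similar rate.

The write-up should compare each rate with rates from shuffled errors in the same window. Independent noise gives about one, so the value is not a literal fraction corrected. This procedure should not be applied to future sessions containing surprise perturbations, because those restart learning.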